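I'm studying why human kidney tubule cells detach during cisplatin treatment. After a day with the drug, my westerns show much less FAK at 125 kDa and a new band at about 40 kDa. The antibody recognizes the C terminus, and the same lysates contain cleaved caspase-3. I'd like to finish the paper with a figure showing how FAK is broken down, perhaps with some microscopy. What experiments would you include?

Build the figure around whether cells without FAK can still make the small band. The gene has an internal promoter for FRNK, a protein of about 40 kDa that carries your epitope. DNA damage can induce it while FAK is lost for other reasons, which looks just like cleavage. Many lines lack this response, and caspases do sometimes cut FAK, so your cells need a direct test.

1. Map your epitope and the internal transcription unit on the human locus. Run a cisplatin time course to select a harvest point.
2. Knock out FAK through an upstream exon, leaving that unit intact. Verify the allele and protein loss, then treat. This is the key result, because any band appearing now cannot be a FAK fragment. Hold off on uncleavable mutants, which would leave endogenous FRNK untouched.
3. Treat parental cells with cisplatin plus QVD-OPh, and show that caspase activity is blocked. FRNK would survive this.
4. Combine cisplatin with 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide. FRNK should be suppressed, but these drugs can also change apoptosis, so don't rely on them alone.
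5. Amplify three regions by RT-PCR. With FRNK induction, its unique noncoding first exon and a shared region go up, while a FAK-only region holds steady.
6. Remove the FRNK-specific noncoding region. Losing the band while keeping FAK expression confirms its identity.
7. Give FAK loss its own panel. Try E64d protection and LAMP2 colocalization. These only suggest a lysosomal route, particularly as E64d also blocks calpains.

For microscopy, stain paxillin to locate adhesions, and pair your antibody with one against the kinase region or phosphotyrosine 397. Otherwise, FRNK could replace FAK unnoticed.

Until then, describe a 40 kDa C-terminal immunoreactive band, and say only that FAK loss accompanies caspase activation.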